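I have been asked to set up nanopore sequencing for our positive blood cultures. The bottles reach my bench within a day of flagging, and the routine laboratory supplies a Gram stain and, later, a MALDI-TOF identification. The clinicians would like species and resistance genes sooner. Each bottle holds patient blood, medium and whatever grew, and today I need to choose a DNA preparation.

My instinct is to strip out the patient's cells, but what would that buy? With host fraction h, the ceiling is 1/(1−h). After culture I expect h around 0.3–0.4, which means only about 1.6-fold. For that I would risk dirty DNA disabling the pores that every sample shares. I will therefore extract broth as it comes with an inhibitor-removal kit, bead-clean when A260/230 falls under 2.2, withhold whatever stays impure, and subtract human reads afterwards. Depletion does work in some hands, so I will measure h in a pilot and reconsider only if it limits coverage.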